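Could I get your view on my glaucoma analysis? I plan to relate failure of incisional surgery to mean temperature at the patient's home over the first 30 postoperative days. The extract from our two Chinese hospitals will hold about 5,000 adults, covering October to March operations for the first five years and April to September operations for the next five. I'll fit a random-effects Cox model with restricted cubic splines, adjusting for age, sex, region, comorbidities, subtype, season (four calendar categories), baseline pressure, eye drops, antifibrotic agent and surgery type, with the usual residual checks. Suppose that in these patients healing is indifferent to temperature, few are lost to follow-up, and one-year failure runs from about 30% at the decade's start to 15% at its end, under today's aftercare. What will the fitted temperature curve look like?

The feature that matters most is how your extract ties temperature to calendar time. Your colder operations all come from the first five years and your warmer ones from the last five. With a steady improvement, failure averages roughly 26% in the first block and 19% in the second, a hazard ratio near 0.7. With around 1,100 failures in the first year, that is large enough to show. Adjusting for surgery type and antifibrotic agent removes only the improvement they explain, leaving aftercare and surgical experience, and nothing in your model represents date.

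Could season absorb the difference? It largely would if your categories were January to March, April to June and so on, because each would belong to one block. With the usual seasons, however, spring combines early-period March with late-period April and May, while autumn combines late-period September with early-period October and November. In both, the warmer patients received the later, better care. The spline will credit that to temperature, although regional and year-to-year weather differences will dilute it. Hospital random effects cannot remove a trend within hospitals, and residual checks may look fine.

With conventional seasons, I would therefore expect a spuriously falling curve, with higher hazard at cool temperatures, the steepest decline across spring and autumn temperatures, and flatter, less certain ends. The cool-to-warm hazard ratio might be roughly 0.7 to 0.85, even though healing is indifferent to temperature.

Add operation date as a smooth term, together with an indicator for the five-year block, or stratify by hospital and operation year. The curve should then flatten towards one, with wider intervals. Better still, obtain all months for all ten years, so that warm and cold operations can be compared under the same standard of care.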